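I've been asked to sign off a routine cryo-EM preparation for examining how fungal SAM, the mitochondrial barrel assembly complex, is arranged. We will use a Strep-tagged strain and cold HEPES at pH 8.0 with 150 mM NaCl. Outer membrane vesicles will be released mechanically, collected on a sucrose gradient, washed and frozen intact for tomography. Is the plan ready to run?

A complex with sticky edges, in plain saline buffer, makes me think of associations created by handling. These arise when extraction lets molecules turn freely and meet in new orientations. Detergent-purified SAM forms inverted dimers this way, confusing the interpretation of its gate. That is why such preparations benefit from 200 mM arginine between solubilization and affinity elution, ahead of arginine-free sizing and a blue-native gel.

But our vesicles are frozen intact, and nothing is ever solubilized. Each complex stays in its bilayer, where it cannot flip over to join a neighbour upside down. The opportunity for that artefact never arises, and there is no reason to add arginine or screen for substitutes. I'll approve the plan with its existing buffer.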